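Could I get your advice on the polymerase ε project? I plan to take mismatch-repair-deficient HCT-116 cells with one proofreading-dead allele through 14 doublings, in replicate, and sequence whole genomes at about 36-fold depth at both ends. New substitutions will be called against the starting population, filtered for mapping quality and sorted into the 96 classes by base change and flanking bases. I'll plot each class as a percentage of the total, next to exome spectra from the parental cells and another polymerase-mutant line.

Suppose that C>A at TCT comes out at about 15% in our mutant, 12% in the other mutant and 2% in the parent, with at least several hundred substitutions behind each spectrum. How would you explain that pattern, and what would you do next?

Without proofreading, polymerase ε leaves behind errors in characteristic sequence contexts, and without mismatch repair, more of them become fixed. Each bar in your plot reflects both the error rate in that context and how often the context occurs in the DNA sequenced. So could comparing a genome with exomes create your peak? TCT, counting both strands, makes up roughly 4% of triplets in either, and the difference is a few tens of percent at most. That might account for 15% versus 12%, but not for a sevenfold rise over the parent. Besides, the other mutant and the parent are both exomes, and they differ sixfold. With several hundred substitutions each, counting error is only about two percentage points or less.

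I'd read this as the characteristic error of proofreading-deficient polymerase ε, added to the mismatch-repair background, and treat the two mutants as similar. Next, I'd check that the replicates agree, look for the accompanying C>T at TCG and T>G at TTT, and test for the replication-strand bias expected of a leading-strand polymerase.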